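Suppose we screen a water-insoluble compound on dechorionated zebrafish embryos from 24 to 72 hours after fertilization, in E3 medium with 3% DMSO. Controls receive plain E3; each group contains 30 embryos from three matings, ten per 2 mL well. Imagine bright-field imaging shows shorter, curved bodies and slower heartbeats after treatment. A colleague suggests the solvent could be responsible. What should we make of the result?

The treated embryos differ from the controls in two ways, because they received both the compound and 3% DMSO. Whether that matters depends on the dose. Zebrafish screens usually keep DMSO at about 0.1 to 0.5%, and up to 1% is generally tolerated. At 3%, roughly 0.4 M, it is in the range where the solvent alone can cause curvature, stunted growth, oedema and a slowed heart. The exposure also lasts two days while the body is lengthening and the heart is maturing. Using 30 embryos from three matings cannot separate the causes, since every treated embryo received both.

The experiment needs repeating with the same DMSO concentration in treated and control wells, ideally 0.5% or less, across a range of compound doses that stay dissolved. Adding plain E3 and 3% DMSO groups would show how much of the original phenotype the solvent reproduces.

The colleague is right. DMSO could account for all of these abnormalities, and the result cannot be attributed to the compound.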